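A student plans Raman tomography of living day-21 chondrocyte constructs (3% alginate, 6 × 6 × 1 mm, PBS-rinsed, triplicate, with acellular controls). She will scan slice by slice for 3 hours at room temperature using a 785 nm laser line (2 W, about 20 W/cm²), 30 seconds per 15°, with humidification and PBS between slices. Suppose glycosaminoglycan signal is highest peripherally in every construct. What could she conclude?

Raman scattering reports molecular vibrations, so sulfated glycosaminoglycans can be distinguished from alginate and water by their spectra, including a sulfate band near 1,060 cm⁻¹. Tomography combines spectra collected at many angles to estimate where each component lies. The acellular gels show what alginate and the sample geometry contribute, including any bright rim produced by the optics. Expressing glycosaminoglycan relative to water or alginate also removes much of the variation in illumination and collection.

A 2 W laser on living material for three hours raises the question of whether scanning could create the pattern. However, the light is spread along a line, and water and unpigmented cells absorb weakly at 785 nm. Water absorbs only roughly 0.25% per millimetre, so the deposited power should be in the milliwatt to tens-of-milliwatts range. That suggests modest warming from room temperature, while humidification and PBS limit drying.

More importantly, the matrix being mapped has accumulated over 21 days. Even if scanning altered cell metabolism, three hours is less than 1% of that period, and the large proteoglycans retained in the gel move very slowly. Neither synthesis nor redistribution during the scan could plausibly build a substantial peripheral enrichment. Any loss into the rinses would tend to deplete the edges, which is the opposite of the observed pattern.

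With the pattern present in all three constructs and absent from the acellular controls, she can conclude that **glycosaminoglycan accumulated preferentially at the periphery during culture**. Better access to nutrients near the surface is a plausible explanation, although the map measures retained matrix and does not distinguish more cells from greater production or retention per cell.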